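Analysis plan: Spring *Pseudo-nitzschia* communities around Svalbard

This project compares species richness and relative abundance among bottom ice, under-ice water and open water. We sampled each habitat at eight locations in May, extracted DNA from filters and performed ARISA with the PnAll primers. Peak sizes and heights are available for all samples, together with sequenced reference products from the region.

The usual approach counts every in-range peak as *Pseudo-nitzschia*, but PnAll also amplifies ice-associated *Fragilariopsis oceanica*, adding a false species and shrinking all true proportions. We will therefore classify calibrated peaks as confirmed targets, *F. oceanica* (190 bp) or unassigned. Richness will include confirmed species only, and relative abundance will equal each species' height divided by summed target height. The remaining classes will be reported separately. Because unassigned peaks may belong to other genera, they will enter only an upper richness estimate and an alternative denominator, and any that alter the habitat comparison will be sequenced.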